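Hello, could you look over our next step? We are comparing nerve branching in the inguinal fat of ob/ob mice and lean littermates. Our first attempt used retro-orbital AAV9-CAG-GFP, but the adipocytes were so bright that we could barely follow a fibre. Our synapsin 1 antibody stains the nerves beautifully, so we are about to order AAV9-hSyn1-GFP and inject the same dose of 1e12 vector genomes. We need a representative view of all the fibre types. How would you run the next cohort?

Your choice rests on synapsin staining, which does not predict whether the hSyn1 fragment will work. Delivered systemically in AAV9, it can lose the TH-positive and CGRP-positive axons along with the adipocyte glare, and anti-GFP won't retrieve them. Order AAV9-EF1α-GFP, which reaches both with less background than CAG. Keep your dose, collect at four weeks, co-stain for GFP, TH and CGRP, and trace segments away from bright cells. Add Cre dependence if you need tighter targeting. Experience elsewhere is mixed, so first verify coverage of each class in both genotypes.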